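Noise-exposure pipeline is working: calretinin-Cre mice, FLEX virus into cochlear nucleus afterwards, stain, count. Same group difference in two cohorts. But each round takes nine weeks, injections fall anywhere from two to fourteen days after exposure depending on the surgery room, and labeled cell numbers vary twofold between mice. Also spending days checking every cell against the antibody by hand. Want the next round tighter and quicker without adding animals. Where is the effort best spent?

Put the effort into moving the injection to a fixed time before exposure. Calretinin expression in the cochlear nucleus can change with auditory input, and that gene drives Cre, so noise may be changing which cells your virus labels. Cre can persist after a marker becomes undetectable, so a day two injection may catch cells that a day fourteen injection misses. This could contribute to both the scatter and the group difference, and it would replicate across cohorts.

First, spend an afternoon plotting existing counts against injection delay within each group, and check that delays were balanced. A trend only in exposed mice supports this explanation, although a flat plot does not exclude it. Similar scatter in controls points to delivery, which can easily vary twofold.

Next round, book surgery as one block, allow three weeks for expression, randomize to noise or sham, and perfuse at a fixed interval. A four-week endpoint makes seven weeks before histology, but keep your previous endpoint if you need comparability. Use one virus lot and volume, and consider adding a Cre-independent reporter in another color to define the injected area. Check ABRs before exposure, since surgery here can affect hearing.

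If the difference persists in prelabeled cells, a deficit suggests cell loss, which NeuN or Nissl counts can support. If it disappears while antibody counts still differ, you were probably measuring calretinin regulation. Should post-noise expression be your real interest, read it from the antibody, since the virus reports only which cells had enough Cre. If you keep the present order, fix a short delay by scheduling exposures backward from surgery slots. How long Cre lasts here is unknown, so use a few of the exposed and sham mice to stain for Cre and calretinin at that delay.

The easiest time saving is in counting. Stop checking every cell, and run Cellpose or QuPath on every third or fourth section with fixed imaging settings, using your hand counts for validation. Audit about 50 to 100 random cells per mouse, blind to group. Record antibody intensity as a separate outcome and keep the virus-positive, antibody-negative cells, because they may be the ones that downregulated calretinin.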